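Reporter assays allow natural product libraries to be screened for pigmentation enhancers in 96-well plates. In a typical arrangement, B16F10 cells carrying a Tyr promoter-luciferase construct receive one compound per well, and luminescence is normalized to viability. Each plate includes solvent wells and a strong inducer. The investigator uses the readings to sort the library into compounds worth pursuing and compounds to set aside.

A reporter monoculture lacks keratinocyte-derived αMSH. Compounds that act by enhancing this stimulus can therefore read as background, even on plates where the inducer performs perfectly.

To detect them, first titrate αMSH over 0.02 to 20 nM in the reporter line. Select the highest concentration at which luminescence, pigment transcripts, tyrosinase activity and melanin remain basal; 0.2 nM is a reasonable initial estimate. Stronger stimulation may obscure enhancement. Screen paired plates with and without this priming dose, adding it together with the compounds. If only one set is affordable, begin with the primed set.

Divide each primed reading by that of priming alone, and each unprimed reading by that of solvent. Compounds active only on primed plates are candidate potentiators, and none should be discarded on an unprimed result. Verify candidates in primed cells by measuring Mitf, Tyr and Tyrp1 RNA at 72 hours, followed by tyrosinase activity and melanin.

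Evidence for dependence on priming is sparse and concerns endogenous transcripts, so compare reporter and qPCR responses on a pilot plate before scaling up.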